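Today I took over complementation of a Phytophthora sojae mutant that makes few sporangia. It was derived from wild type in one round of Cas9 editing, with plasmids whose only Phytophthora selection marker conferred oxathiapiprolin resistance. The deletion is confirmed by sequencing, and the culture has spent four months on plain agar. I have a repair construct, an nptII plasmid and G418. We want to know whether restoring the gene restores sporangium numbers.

A second transformation after months without drug makes me check the marker history. Trouble with G418 arises when the recipient already carries nptII and has only partly silenced it. Leftover expression then lets untransformed protoplasts form colonies, so such a recipient must have lost both transcript and resistance before use.

This mutant was selected with oxathiapiprolin and never received nptII. It has no resident copy to express, so ordinary G418 selection is right. Extra passages and an nptII RT-PCR would tell me nothing useful.

I will check that the repair construct has synonymous changes at the original guide sites, since Cas9 and the guide may still be present. Then I will cotransform it with the nptII plasmid and select on 50 μg/ml G418, including my routine no-plasmid and drug-free regeneration plates.

Provided those controls behave, I will pick resistant colonies, purify them through single zoospores and genotype the locus. I will compare the restored transcript with wild type during sporangium formation, then count sporangia in expressing lines alongside the mutant and wild type.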